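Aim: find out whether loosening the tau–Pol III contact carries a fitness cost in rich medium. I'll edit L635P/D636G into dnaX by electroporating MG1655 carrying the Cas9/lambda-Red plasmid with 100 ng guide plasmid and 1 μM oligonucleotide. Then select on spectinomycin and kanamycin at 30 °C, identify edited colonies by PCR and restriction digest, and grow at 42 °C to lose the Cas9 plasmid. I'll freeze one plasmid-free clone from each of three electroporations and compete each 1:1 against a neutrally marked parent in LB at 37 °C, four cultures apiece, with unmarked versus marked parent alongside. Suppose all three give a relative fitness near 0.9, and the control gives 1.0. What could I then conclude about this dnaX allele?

Lambda-Red introduces the oligonucleotide's sequence, and Cas9 kills most cells that remain unedited, so separate electroporations give independent origins of the allele. Competition then compares net growth in a shared culture. The control value of 1.0 shows that the marker and scoring add no appreciable bias.

Could a second mutation, acquired during editing or curing at 42 °C, explain the deficit? That is plausible for one clone, but three independent clones would each need a change of similar cost, which is unlikely. Any suppressors selected at 42 °C would tend to hide a defect and make the clones differ. Their agreement points to the intended edit.

I could conclude that dnaX L635P/D636G is viable but lowers competitive fitness by about 10% in LB at 37 °C. I'll report the mean and confidence interval across the three clones, averaging the four cultures within each. The result supports a cost of loosening the tau–Pol III contact, with the competition measuring the allele's overall effect on the cell.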